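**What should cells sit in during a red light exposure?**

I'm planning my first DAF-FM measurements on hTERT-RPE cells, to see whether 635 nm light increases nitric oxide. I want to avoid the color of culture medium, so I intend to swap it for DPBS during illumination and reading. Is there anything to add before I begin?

Swapping medium for DPBS removes the cells' fuel, and fuel controls the direction of this response. At 2.88 J/cm², fluorescence increases with pyruvate, doesn't budge without substrate and decreases with succinate. The last two also start severalfold dimmer. Nobody can yet say for sure why.

Compare lit wells with foil-covered wells in matching buffer on one plate, checking raw values immediately and after an hour. If you prefer another fuel, run it next to pyruvate and keep it only if it gives a rise that needs cells. Otherwise, add 8 mM sodium pyruvate.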